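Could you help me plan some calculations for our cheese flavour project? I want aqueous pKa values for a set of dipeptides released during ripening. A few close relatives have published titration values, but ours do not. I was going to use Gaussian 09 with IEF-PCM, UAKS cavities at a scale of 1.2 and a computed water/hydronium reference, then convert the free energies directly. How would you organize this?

Start by running several of those titrated relatives through both IEF-PCM and D-PCM with escaped-charge compensation. For free amino acids in water, your proposed settings come out around two units high on average, and compensated D-PCM takes away most of that bias. That advantage is not established for peptides, so let the relatives decide.

Optimize the lowest conformers using IEF-PCM and `6-31+G*`. Take single-point energies at M06-2X/`6-31++G**`, staying away from ωB97X-D. For the D-PCM series, request `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and add `ICOMP=4`, the compensation on which the amino acid improvement depends. Keep everything else identical between the series, including `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`.

Recalculate water and hydronium within each model. Divide each free energy of proton transfer to water by 2.303RT, subtract 1.74, and compare with the published values. This tells you which model to use, though not why they differ.

Adopt compensated D-PCM if it is closer and meets your needs. Stay with IEF-PCM if it is adequate and D-PCM offers no improvement. If neither is adequate, fit an offset to the relatives and reassess.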